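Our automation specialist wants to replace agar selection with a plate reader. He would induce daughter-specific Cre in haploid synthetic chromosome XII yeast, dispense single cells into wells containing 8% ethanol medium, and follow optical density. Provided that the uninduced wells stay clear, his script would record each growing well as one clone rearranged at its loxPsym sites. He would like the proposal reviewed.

The script risks reporting unchanged clones as rearranged. When this strain is induced and selected as colonies on 8% ethanol, many survivors have no detectable rearrangement despite blank controls. Liquid wells might differ, so he should retest about 20 random survivors beside the parent, compare PCR products across loxPsym sites, and sequence several negatives. If those are clean, the first enrichment to try is simultaneous selection for a heritable Cre reporter. Any causal claim requires mapping and recreating the change. Approve the screen with wells logged as candidates until genotyped.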